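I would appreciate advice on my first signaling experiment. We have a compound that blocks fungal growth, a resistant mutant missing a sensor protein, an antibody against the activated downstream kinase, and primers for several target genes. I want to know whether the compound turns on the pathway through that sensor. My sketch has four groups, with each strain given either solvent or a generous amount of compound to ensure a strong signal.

Expand your four groups to eight, and let growth inhibition set the amounts. First grow the wild type across a dilution series to find its IC90, where growth falls by 90%. Then give each strain solvent or approximately one, ten or a hundred times that concentration.

A generous dose alone can hide the dependence you are seeking, because surplus compound may activate the pathway without the sensor. Resistance does not exclude this. Fludioxonil, for instance, can require its sensor at one and ten times the IC90 yet partly bypass it at a hundred times. Those multiples are not universal, and an agar IC90 only approximates behavior in broth.

Draw your conclusion from the smallest doses that give a clear wild-type response, and report how far up the series it remains true. Use both the antibody and the primers, with solvent-treated mutant and wild type as baselines. Challenge a silent mutant with an unrelated pathway stimulus to verify that it can respond. Redo the series if you change the medium, culture age or sampling time.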